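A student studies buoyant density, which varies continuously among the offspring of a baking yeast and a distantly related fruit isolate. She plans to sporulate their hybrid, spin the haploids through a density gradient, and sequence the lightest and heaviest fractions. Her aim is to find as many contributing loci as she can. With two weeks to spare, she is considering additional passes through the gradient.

1. What could additional passes miss?

They could miss linked alleles whose effects cancel. Repeated fractionation mostly strengthens differences that recombination has already uncovered.

2. How should she use the time?

Before any gradient, she should randomly mate and sporulate the progeny twice, keeping populations large and unselected. Breaking up neighbors yields more detectable loci and finer positions.

3. Is improvement guaranteed?

No, findings differ among laboratories. She should fractionate populations from one and three meioses identically, then compare reproducible peaks at equal false discovery rates.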